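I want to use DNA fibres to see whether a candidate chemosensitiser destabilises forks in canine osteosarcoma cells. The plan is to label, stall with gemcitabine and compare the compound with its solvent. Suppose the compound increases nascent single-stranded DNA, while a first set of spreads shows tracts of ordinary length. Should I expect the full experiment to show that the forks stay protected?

I should compare direct spreads, mock digests and S1 nuclease digests before predicting protection. RAD52-inhibited MRC5SV40 fibroblasts in hydroxyurea have this same mismatch, and the S1 protocol exposes MRE11-dependent shortening there. With dog cells and different drugs, it could go either way. More ordinary spreads would just repeat the measurement that can miss the loss.

I'll collect compound and solvent cultures before double-strand breaks accumulate. Permeabilisation takes 5–10 minutes in 300 mM sucrose, 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂ and 0.5% Triton X-100. Washes follow in PBS and reaction buffer (30 mM sodium acetate, 10 mM zinc acetate, 5% glycerol, 50 mM NaCl, pH 4.6). Samples then spend 30 minutes at 37°C with or without 20 U/mL S1. I finish by rinsing in reaction buffer and 0.1% BSA in PBS, scraping, pelleting and spreading.

If my tracts hide single-stranded DNA, I expect the compound to shorten them only in the enzyme arm. Shortening in the mock too would suggest handling. I'll run all three arms and follow any S1-only effect with a 50 µM mirin rescue.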